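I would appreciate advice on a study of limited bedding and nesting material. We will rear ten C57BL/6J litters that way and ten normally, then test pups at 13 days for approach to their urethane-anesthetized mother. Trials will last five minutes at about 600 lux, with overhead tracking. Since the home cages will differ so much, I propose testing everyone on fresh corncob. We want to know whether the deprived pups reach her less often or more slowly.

Fresh corncob alone could conceal the difference you are after. The experience of people running this assay is that most pups this age freeze on it, normally reared ones included.

Reserve soiled bedding from each litter's own cage, matching the sampling spot and days since cage change. For each trial, mix 30 cc with 100 cc of clean corncob and spread it evenly in a cleaned, dried standard cage. This is a working recipe backed by practice, and neither its edge over clean bedding nor the ratio has been formally established.

Position the mother consistently, start each pup alone at one end, and keep her and the waiting pups warm. Score entry into zones along her belly and back, latency, time in the zones and mean distance to the nearer zone.

Expect about nine in ten controls to approach, while half to three quarters of limited-bedding pups will not. Those pups may sit still or move away, so score immobility separately. Keep every non-arrival as a censored observation, and compare the groups with litter accounted for.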